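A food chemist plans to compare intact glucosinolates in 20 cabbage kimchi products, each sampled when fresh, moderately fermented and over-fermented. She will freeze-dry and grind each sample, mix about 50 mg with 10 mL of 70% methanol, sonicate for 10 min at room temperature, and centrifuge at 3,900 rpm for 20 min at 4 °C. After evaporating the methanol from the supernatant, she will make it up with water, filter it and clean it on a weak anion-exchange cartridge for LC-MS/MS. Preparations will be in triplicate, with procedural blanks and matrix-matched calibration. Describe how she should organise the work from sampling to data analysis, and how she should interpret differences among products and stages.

Differences measured this way should reflect real differences in intact glucosinolates, with contents generally falling as fermentation proceeds.

She should follow the same batch of each product through all three stages, defined by pH and titratable acidity. Each sample should be frozen promptly with its juice, weighed before and after drying, and ground finely. The 60 samples give 180 preparations, which should be randomised with stages balanced across batches, each including blanks, calibrants and a pooled control. She should express contents in µmol/g dry weight, average the technical triplicates, and model log contents with stage as a fixed effect and product as a random effect. Values below the quantification limit should be treated as censored.

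Could ten minutes of sonication leave enough behind to distort the comparison? That would require slow release, especially release that differed between samples. However, glucosinolates are small, very soluble anions, freeze-drying and grinding have already broken the cells, and there is 200 mL of solvent per gram. Diffusion out of particles roughly 0.1 mm across takes seconds to about a minute. Any remainder should be small and similar among powders, far below the severalfold changes that fermentation can cause.

The extraction time is therefore adequate, and the straightforward reading holds. Declines within a product indicate loss during fermentation, while differences at the same stage reflect the ingredients and processing of the batches sampled.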